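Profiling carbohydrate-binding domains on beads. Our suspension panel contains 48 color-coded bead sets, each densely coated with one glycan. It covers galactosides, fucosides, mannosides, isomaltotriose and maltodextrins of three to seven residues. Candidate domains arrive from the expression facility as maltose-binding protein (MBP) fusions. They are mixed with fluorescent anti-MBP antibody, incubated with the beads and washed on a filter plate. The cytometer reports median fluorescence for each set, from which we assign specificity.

1. Preincubate the fusion for 15 minutes with 10 mM maltotriose, and maintain that concentration with the antibody and beads. MBP itself binds maltodextrins and sometimes isomalto-oligosaccharides. Maltose is the obvious blocker, but even 10 mM, roughly 10,000 times its Kd, can leave the tag attached. The immobilized chains bind more tightly than maltose, and clustering probably adds avidity. Maltotriose competes about six times better.
2. Put 1 mM maltotriose in every wash to discourage rebinding.
3. Include equimolar MBP alone, with and without competitor, and confirm that the antibody recognizes sugar-bound MBP. Maltodextrin beads should go from bright to background. This check is essential because the recipe rests on limited experience with slides, especially for the washes. If fluorescence remains, increase the wash maltotriose or reduce the protein.
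4. Report only glycans positive in every replicate and negative with blocked MBP, so that tag binding is excluded.
5. Assess α-glucan recognition with another tag, because maltotriose may inhibit the candidate domain too.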